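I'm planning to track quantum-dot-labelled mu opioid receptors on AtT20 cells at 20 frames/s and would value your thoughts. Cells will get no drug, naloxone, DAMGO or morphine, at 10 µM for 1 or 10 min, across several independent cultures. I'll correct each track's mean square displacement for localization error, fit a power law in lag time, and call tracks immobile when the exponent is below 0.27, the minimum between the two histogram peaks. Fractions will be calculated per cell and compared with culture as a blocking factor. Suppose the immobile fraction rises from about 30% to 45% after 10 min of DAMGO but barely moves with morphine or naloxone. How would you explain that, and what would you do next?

Let's follow a labelled receptor from the surface. DAMGO strongly promotes phosphorylation, arrestin recruitment and capture in clathrin-coated pits within minutes. Morphine does so much more weakly, and naloxone is an antagonist, so the pattern fits the pharmacology.

Where can the receptor go next? It can enter an endosome with its dot still shining, and a slow endosome can look immobile. Alternatively, it can leave the focal plane and drop out of our denominator. At ten minutes, internalization could account for a substantial share of the change, so we cannot assume that every immobile dot is on the surface. That affects where we place the receptors, although it belongs to the same trafficking pathway.

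Then we turn tracks into exponents. Could the 0.27 cutoff create the difference? About 15% of all tracks would need to slip just across it. Because it lies in the valley between two peaks, modest shifts should reclassify few tracks. With one cutoff for all treatments, that explanation is unlikely, and repeating the calculation at 0.20 and 0.35 checks it cheaply.

We would read this as real, agonist-dependent immobilization, most likely through arrestin-mediated capture in coated pits and early endocytosis. Next, we would image clathrin alongside the dots and use an impermeant quencher or validated surface strip to distinguish surface from internal receptors. Naloxone given with DAMGO should prevent the rise, and GRK2/3 inhibition or arrestin depletion should reduce it. If it persists, we would test G protein-dependent confinement instead.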